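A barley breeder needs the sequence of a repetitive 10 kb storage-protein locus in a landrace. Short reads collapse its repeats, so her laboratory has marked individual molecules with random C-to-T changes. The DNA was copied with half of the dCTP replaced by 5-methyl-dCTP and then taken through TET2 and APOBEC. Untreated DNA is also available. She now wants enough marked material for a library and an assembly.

Consider a strand with 20% C and 20% G. Half its cytosines enter methylated and are shielded by TET2, while APOBEC deaminates the remainder. Its descendants thus fall from 40% to about 30% GC. The repeats have become distinguishable, but the PCR template is now long, AT-rich and full of uracil.

Such DNA may barely amplify with standard nucleotides. The most useful change is to **keep 5-methyl-dCTP in the amplification mix as well**. It goes in opposite G, just as C does, so every mark is inherited. It might help by stabilizing the AT-rich duplex, although that explanation is unproven. Cooler extension should not be assumed to do the same job.

These facts determine the reagents. The enzyme has to be a long-range polymerase that tolerates both template uracil and methylated dCTP, and the primers need sites whose sequence after conversion is predictable. Begin with 50 µl holding template, enzyme, 1× buffer, roughly 2 mM total magnesium, and each primer at 0.3 µM. Supply dATP, dGTP and dTTP at 200 µM each, and divide another 200 µM equally between dCTP and 5-methyl-dCTP.

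After two minutes at 94 °C, repeat 15 seconds at 94 °C, 30 seconds of annealing, and 10–15 minutes at 65–68 °C. Methylated products may require stronger denaturation.

The rescue is not established for barley, and the ratio is simply borrowed from the marking step. Run a twin with ordinary dNTPs, inspect aliquots from cycles 15 to 30, and stop once there is enough full-length DNA. If the band is weak, change the methylated share first.

Finally, verify that about 40–60% of cytosines changed, and assemble each pattern at 100-fold depth or more. Sequence the untreated DNA to recover the original bases, remove chimeras, and merge ten or more templates per haplotype to outvote copying errors.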